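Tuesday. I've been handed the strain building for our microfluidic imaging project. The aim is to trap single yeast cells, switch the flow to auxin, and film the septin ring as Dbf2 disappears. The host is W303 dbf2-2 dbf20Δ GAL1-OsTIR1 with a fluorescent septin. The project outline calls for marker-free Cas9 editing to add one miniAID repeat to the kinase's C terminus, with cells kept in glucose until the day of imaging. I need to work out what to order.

I should put CDC14-TAB6-1 into the host first, and then add three miniAID repeats. Cas9 changes how the tag arrives, but the cell still depends on one weakened kinase. A C-terminal tag is lethal in this background with one repeat or three. Glucose won't protect the cells, since death requires neither OsTIR1 induction nor auxin. I'd just be picking unedited escapers or suppressors.

The dominant bypass loosens Cdc14's nucleolar anchoring, downstream of Dbf2. With it, the three-repeat strain should grow well and still stop proliferating on induction.

So I'll integrate and sequence the bypass, edit at 25°C, and sequence the tag and the dbf2-2 mutations. At 30°C, clones must grow on YPD and on 2% raffinose with 1% galactose, failing only when I add 0.1–0.25 mM indoleacetic acid. A western time course will guide the filming schedule.

My control chamber needs untagged CDC14-TAB6-1 cells in the same flow. Depleted cells can still split their septin rings and rebud, so I mustn't read splitting as failed degradation.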